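Does a glowing cell necessarily make its own glow? In plant roots, some mCherry reporter intended for the endoplasmic reticulum remains free and enters adjacent cells, so a gene's territory looks too large. A second reporter can test the boundary. In general, a label can be present without the condition it supposedly marks.

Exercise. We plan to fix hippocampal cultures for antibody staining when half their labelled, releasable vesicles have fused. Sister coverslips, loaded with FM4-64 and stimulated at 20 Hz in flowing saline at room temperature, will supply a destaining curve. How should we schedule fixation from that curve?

Solution. The schedule treats every fluorescent vesicle as unfused, just as the root map treats every fluorescent cell as expressing. This label misleads by staying put: a vesicle can fuse and return still stained. The curve's midpoint would come late, and we would fix after more than half had fused.

The curve is a valid clock only if FM4-64 departs before retrieval, which flow alone may not achieve. Reports conflict, so verify this first. Perfuse about 1 mM Captisol or Advasep-7, β-cyclodextrins that scavenge dye, throughout the train. Confirm that FM2-10, which dissociates faster, destains no sooner in that solution. Then subtract the fluorescence remaining after exhaustive stimulation and schedule fixation at the midpoint, probably near 20 seconds, using the same solution for those coverslips.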